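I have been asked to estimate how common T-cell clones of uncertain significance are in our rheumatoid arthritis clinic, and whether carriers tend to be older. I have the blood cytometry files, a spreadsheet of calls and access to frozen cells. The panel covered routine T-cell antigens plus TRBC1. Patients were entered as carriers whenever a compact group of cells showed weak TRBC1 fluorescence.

My estimate depends on those calls, and they do not demonstrate clones. TRBC1 alone often produces artefactual dim subsets in benign blood, so counting them could substantially inflate prevalence. I will relabel them as indeterminate, since some could still be clonal. Then I will stain thawed cells for TRBC1 and TRBC2 together, gating the suspect αβ populations on other antigens. I will count a population as restricted only if one isoform exceeds 85% across at least 200 events. The age analysis must wait, and I will list unresolved patients separately.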